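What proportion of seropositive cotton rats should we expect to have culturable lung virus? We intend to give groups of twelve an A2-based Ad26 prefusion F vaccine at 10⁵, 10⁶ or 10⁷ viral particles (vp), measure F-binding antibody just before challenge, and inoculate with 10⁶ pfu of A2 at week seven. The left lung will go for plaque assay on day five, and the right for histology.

Best answer: Probably none, or very nearly none, and it helps to see why. You are counting on a zone where immunity is measurable but can be overwhelmed, while giving that immunity its easiest target. When even a weak response suffices against a matched challenge, a dose series changes how many individuals respond, but scarcely changes the fate of those that do.

Your infected rats will therefore be almost entirely the seronegative ones. Using tenfold more A2 than usual doesn't alter that, although it tends to raise alveolitis regardless of vaccination. Plaques in the lowest group could look like vaccine breakthrough until you checked the serology.

To get infection in seropositive animals, weaken the match and the vaccination together. Challenge with RSV B Wash 18537 at 10⁵ pfu, and put most animals at 2×10⁵ to 6×10⁵ vp. Expect roughly half to be seropositive and infected at the lower end, a fifth at the upper, and almost none from 10⁶ vp upward. Lots may differ, so first locate the dose at which about three quarters seroconvert.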